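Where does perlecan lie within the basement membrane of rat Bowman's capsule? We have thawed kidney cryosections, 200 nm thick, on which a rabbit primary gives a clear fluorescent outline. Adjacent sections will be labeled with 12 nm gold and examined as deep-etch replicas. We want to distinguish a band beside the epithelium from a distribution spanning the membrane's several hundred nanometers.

Let P be the bound primaries per micrometer, a the fraction that can recruit gold, and m the particles recruited by each. The expected count is N = P × a × m.

Bright fluorescence indicates that P is substantial but says nothing about a. Cross-linked matrix probably hinders bulky conjugates, so a gold secondary can leave N near zero even in thin sections.

Unconjugated IgG is smaller, and several copies can bind one primary, potentially raising both a and m. Hence we use three layers, washing after each: primary overnight at 4°C, unconjugated goat anti-rabbit for two to three hours, and gold anti-goat at 1:15 for two hours. Because the gold recognizes goat IgG, we block with 2% IgG-free BSA and avoid goat serum.

The cost is up to roughly 10–15 nm of additional displacement, small against this membrane. If P is zero, nothing is gained. The evidence is qualitative and does not separate a from m, so compare N with two-layer labeling and titrate against no-primary and no-bridge controls.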